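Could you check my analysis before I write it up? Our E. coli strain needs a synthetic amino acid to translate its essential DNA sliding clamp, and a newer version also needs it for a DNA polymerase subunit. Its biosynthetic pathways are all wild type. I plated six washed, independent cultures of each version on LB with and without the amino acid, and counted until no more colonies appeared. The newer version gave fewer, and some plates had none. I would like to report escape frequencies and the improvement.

You can go ahead with the LB data. The case in which I would ask for sucrose and magnesium plates as well is a strain starved of a wall building block, such as diaminopimelate or D-alanine. Its escapees may build such poor walls that they lyse before becoming visible. Your safeguard acts on DNA replication and leaves the supply of wall precursors intact, so that reason for a second medium is absent.

First, restreak candidates on LB without the synthetic amino acid and keep those that grow again. Next, use the supplemented plates to calculate how many viable cells you spread from each culture, and divide the confirmed escapees by that number. For a culture that gave no colonies, report three divided by the cells plated as a 95% upper limit. If that limit is above your target, plate more cells.

Finally, give the ratio between versions with a confidence interval, treating cultures as the replicates. State the medium, temperature and incubation time, as you would for any escape measurement.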